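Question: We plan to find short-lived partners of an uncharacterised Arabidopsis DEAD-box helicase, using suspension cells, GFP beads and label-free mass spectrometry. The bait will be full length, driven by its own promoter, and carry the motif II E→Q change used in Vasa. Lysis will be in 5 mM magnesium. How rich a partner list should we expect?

Best answer: Your expectation rests on a mutation behaving as it does in a relative. Conserved catalytic residues predict chemistry much better than they predict which proteins an arrested enzyme will hold.

DDX43 with this change clamps RNA in ATP, but recovers its Argonaute partner worse than wild type. If your helicase follows suit, the list will be short and real partners will look absent. That is only a suspicion, drawn from one protein pair.

Start with wild type, so complexes assemble normally, and try stalling them at lysis with 1 mM EDTA and no magnesium or ATP. Keep EDTA in the washes. Compare bait-specific silver-stained bands against those in 5 mM magnesium, and in magnesium plus ATP or AMP-PNP. Keep the mutant only if it beats wild type. Since nucleotide recruits some partners and displaces others, submit samples both with and without it.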